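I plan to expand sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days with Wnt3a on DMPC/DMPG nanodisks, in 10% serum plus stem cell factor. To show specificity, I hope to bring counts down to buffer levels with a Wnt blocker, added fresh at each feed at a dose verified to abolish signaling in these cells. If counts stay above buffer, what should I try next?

Most people would suspect weak blockade, but your verified, replenished dose makes that unlikely.

Notice that you are disabling one component and expecting the whole preparation to behave as if absent. Whatever the remaining material does will survive the blocker. Certain fluorescent protease probes illustrate this: they label albumin, for unknown reasons, even without their reactive group, so a protease inhibitor never clears the gel lane.

Your persistent signal may come from the disks. Taking buffer as the floor would make a working blocker look poor, or suggest that Wnt3a has a second pathway.

Cargo-free apoA-I disks can themselves increase total cells and absolute LSK numbers, with no detectable β-catenin stabilization. Nobody knows how, and HDL's inhibitory effects in vivo would not lead you to expect it.

So try empty disks next, with and without blocker, matching lipid, apoA-I, detergent and feeds to the loaded ones. Keep buffer wells and compare absolute counts. If the carrier explains the remainder, blocked loaded disks should match blocked empty disks.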